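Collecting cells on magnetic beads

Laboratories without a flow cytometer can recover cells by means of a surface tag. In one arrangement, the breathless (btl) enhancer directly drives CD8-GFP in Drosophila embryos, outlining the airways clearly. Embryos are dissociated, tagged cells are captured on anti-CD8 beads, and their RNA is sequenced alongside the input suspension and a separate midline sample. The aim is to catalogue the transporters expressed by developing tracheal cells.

Replace btl with a validated narrower enhancer, or add a second selection that overlaps it only in trachea. Beads bind tagged cells whatever their origin, and btl is also active in amnioserosa, lateral ectoderm and endoderm, none of which a midline sample corrects for. Before sequencing, image whole embryos at high gain at each collected stage, then compare captured and input RNA by qPCR for markers of every tagged tissue. If other markers rise as much as tracheal ones, change the label, or call the cells reporter-positive and locate each transporter by staining.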